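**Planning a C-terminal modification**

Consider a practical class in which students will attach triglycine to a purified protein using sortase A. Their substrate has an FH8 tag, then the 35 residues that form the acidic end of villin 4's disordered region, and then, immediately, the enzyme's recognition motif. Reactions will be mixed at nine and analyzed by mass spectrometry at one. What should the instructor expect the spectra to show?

A quick prediction of pure product would mistake disorder for reactivity. The spectra will still show starting material, because this junction ligates slowly and is unfinished after four hours. The adjacent acidic residues are the probable cause.

A spacer before the motif speeds the reaction. At room temperature, with SrtA7M and a 200-fold triglycine excess, one glycine brings conversion above 90% within four hours, while a doubled unit of four glycines and one serine completes it within half an hour. For a fixed class timetable, use those conditions and the longer spacer.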